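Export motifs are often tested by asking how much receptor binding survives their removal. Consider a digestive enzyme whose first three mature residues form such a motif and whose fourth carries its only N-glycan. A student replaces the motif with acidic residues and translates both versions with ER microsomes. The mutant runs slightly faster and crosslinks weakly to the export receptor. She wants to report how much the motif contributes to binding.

Her mutation may have changed two things. Wild type can be glycosylated right beside its receptor-binding motif, whereas acidic residues there can prevent glycosylation despite normal cleavage and an intact sequon, removing 2–3 kDa. Results vary among mutants and laboratories, so she must check. She should compare protease-protected bands with asparagine-to-glutamine versions of both constructs. If the mutant matches both standards and only wild type shifts with Endo H, the glycan is missing. She should then confirm that glycan-free wild type still binds, and measure the motif's contribution between the two glutamine versions.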